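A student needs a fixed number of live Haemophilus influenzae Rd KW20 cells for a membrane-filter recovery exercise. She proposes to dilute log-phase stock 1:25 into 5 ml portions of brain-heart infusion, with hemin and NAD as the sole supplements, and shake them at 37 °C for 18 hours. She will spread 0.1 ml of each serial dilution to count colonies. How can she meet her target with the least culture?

Colonies arise only from living cells, whereas optical density also registers dead ones. With C colonies at dilution factor D, the live concentration is N = C × D / 0.1 ml. A target of T cells therefore requires a volume V = T/N.

Under her conditions, N is about four times as large after a pH 9.0 start as after the ordinary pH 7.5, which cuts V to roughly a quarter. She should adjust the broth to pH 9.0 with NaOH, filter-sterilize it, and add 10 µg/ml hemin and 2 µg/ml NAD just before inoculating.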